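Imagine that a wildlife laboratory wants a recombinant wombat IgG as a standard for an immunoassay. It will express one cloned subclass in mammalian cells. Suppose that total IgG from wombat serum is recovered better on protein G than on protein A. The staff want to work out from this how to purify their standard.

Rejecting protein A now could discard a working resin. Serum recovery is the sum, over subclasses, of each one's share multiplied by its recovery, so the total cannot fix any single term. Other subclasses might create the preference, or the cloned one might favour G yet bind A adequately. Recombinant black flying fox IgG1 purifies on both despite its family's serum bias, and wombat IgG may too. Load equal supernatant volumes onto small columns of each, below capacity. Compare heavy chain in load, flow-through and eluate, then antigen binding at equal intact IgG. Choose G if it retains substantial antibody that A misses, and otherwise take A.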